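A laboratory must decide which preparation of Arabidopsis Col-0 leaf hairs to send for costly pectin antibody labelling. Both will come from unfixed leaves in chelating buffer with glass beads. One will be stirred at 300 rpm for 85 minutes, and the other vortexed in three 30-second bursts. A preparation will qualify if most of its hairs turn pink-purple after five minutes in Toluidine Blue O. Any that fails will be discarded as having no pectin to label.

**1. Which preparation would this rule wrongly discard?**

It would discard the stirred one. Most stirred Col-0 hairs are pale at five minutes despite containing pectin, whereas most vortexed ones are coloured. Both stain after an hour.

**2. Would passing later prove that their pectin is intact?**

No. Colour shows presence, and whether prolonged chelation removes or changes some pectin remains uncertain.

**3. How should the laboratory choose?**

It should incubate 20 µL of each suspension with 20 µL of dye in darkness for at least an hour, equally for both, and only then decide what to send.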